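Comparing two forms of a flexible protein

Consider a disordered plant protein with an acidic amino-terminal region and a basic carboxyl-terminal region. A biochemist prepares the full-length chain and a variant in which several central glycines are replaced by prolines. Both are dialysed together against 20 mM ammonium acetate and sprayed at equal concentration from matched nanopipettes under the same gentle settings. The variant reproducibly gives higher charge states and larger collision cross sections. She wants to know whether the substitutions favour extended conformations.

A hasty result would credit the substitutions with an expansion caused by the buffer, if the variant had been sprayed from a saltier solution. In disordered chains compacted by attraction between opposite charges, higher ionic strength screens the attraction and yields more extended, highly charged ions. Even additional ammonium acetate can do this.

Here, however, both proteins were dialysed against the same solution. Their ionic strength, I = ½Σcᵢzᵢ² for ion concentrations c and charges z, is 20 mM in each case, and the buffer chemistry is identical. Unequal screening cannot explain the difference, and the concentration is already low enough to favour compact forms. The direct comparison is sound.

The analysis therefore proceeds normally. Each charge state's cross section distribution is scaled to unit area and multiplied by its fraction of the protein signal. The weighted distributions are summed, and the means and compact fractions are compared across replicates. The biochemist may conclude that the substitutions shift the population towards extended forms, although the trapped gas-phase ions do not supply exact solution structures.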